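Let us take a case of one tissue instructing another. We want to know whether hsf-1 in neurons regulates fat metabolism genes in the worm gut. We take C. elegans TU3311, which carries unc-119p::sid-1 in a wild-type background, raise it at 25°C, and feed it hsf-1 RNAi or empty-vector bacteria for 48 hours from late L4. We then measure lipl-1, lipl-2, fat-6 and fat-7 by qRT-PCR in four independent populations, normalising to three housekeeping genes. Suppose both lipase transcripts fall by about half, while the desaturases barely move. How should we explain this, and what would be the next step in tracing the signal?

We must first ask where hsf-1 was silenced. We might worry about unc-119 expression in the epidermis, but promoter specificity hardly matters here. The transgene makes neurons receptive to RNAi, while the wild-type background leaves native sid-1 working in other tissues. The intestine meets the ingested RNA first, so we should expect knockdown in the very cells that express these lipases. Loss of intestinal HSF-1 could halve lipl-1 and lipl-2 with no message from neurons at all.

To separate these possibilities, we repeat the experiment in TU3401, which carries neuronal sid-1 in a sid-1 mutant background, alongside an intestine-restricted RNAi strain such as VP303. If neuronal knockdown reproduces the fall, we can confirm it by degrading HSF-1 only in neurons, then test unc-31 and unc-13 to probe neuropeptide and neurotransmitter release.

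For now, we can say that hsf-1 supports expression of the two lipases, with little effect on the desaturases. We have no evidence yet of a neuron-to-gut signal, and our next step is to find the tissue in which hsf-1 acts.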